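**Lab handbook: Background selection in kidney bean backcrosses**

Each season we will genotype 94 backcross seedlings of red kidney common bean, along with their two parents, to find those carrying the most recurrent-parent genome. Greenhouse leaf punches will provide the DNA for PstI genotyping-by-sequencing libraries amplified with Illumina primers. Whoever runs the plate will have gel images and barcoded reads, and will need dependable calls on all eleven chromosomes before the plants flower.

Our reads arise when PstI fragments receive adapters and are copied by PCR, giving a smear of many sizes. A total leaf extract also brings chloroplast and mitochondrial DNA into that reaction. Mitochondrial template can give a dominant band close to 90 bp, which purified nuclear and chloroplast DNA do not give. The band is easily mistaken for dimer, but time spent on adapters and reagents does nothing to remove its source.

1. **Release organelle DNA.** Mix the ground punches into 800 μl of 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% β-mercaptoethanol. This comes before extraction so that nuclei can still be collected.
2. **Keep the pellet.** Centrifuge at 200 g for 10 minutes, remove the supernatant and purify DNA from what remains. This reduces the mitochondrial template entering digestion and ligation.
3. **Cycle at two temperatures.** Choose primers long enough to anneal at 72°C. Denature for 2 minutes at 95°C, run 24 cycles of 95°C (20 seconds) and 72°C (20 seconds), and hold at 72°C for 5 minutes. Hot annealing is intended to discourage partial primer binding. Such binding is the leading explanation for the band, with a short adapter-ligated mitochondrial fragment still a possibility.
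4. **View the libraries before cutting.** Size selection would conceal the band. If a no-template PCR shows it at equal size and intensity, address primer dimer or contamination. If that control is clear and both adapter-only and lambda libraries reproduce it, titrate adapters and clean up.
5. **Recover 200 to 500 bp.** Separate the pool on 2.5% agarose and excise this range. This guards against leftover short product, however it forms.

Steps 1 to 3 deserve the most care. Depletion and hot cycling work as a pair, and neither is established as sufficient alone. Use both on every plate, and submit only the size-selected pool.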